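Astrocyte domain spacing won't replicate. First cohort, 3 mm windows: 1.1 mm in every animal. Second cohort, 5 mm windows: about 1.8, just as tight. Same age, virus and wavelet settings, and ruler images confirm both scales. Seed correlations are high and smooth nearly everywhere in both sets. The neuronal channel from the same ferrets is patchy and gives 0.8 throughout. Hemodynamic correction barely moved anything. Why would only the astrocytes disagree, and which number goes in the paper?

Neither astrocyte number should go in as a spacing. Both are about 36% of the window diameter (1.1/3 and 1.8/5), so the analysis is almost certainly measuring your window. With smooth, nearly uniform correlations, the wavelet has no repeating pattern to find and settles on a scale set by the mask, so similar masks give tight agreement. The neurons have real patches, so their 0.8 mm holds.

You can confirm this with existing data:

1. Crop the 5 mm movies to 3 mm and rerun the whole pipeline. Expect astrocytes to fall to about 1.1 while neurons stay at 0.8. This is the decisive test.
2. Fill each animal's mask with a constant correlation and repeat the identical fit. If your pipeline subtracts the mean, use a smooth, nonperiodic map with matched noise. Compare with the real estimates, paired by animal. Getting 1.1 and 1.8 shows that geometry is sufficient.
3. Plot correlation against distance without spatial filtering. True periodicity gives a dip and rebound at the same distances in both cohorts.

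Global astrocyte events could still hide weaker local structure, so try analyzing the periods between them. Trust any resulting spacing only if patches visibly repeat and the value survives cropping and differs from the mask controls.

For the paper, report 0.8 mm for neurons and broadly correlated astrocyte activity with no detectable periodicity under these conditions. Show the correlation curves, with the cropping test and mask controls as a supplement.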